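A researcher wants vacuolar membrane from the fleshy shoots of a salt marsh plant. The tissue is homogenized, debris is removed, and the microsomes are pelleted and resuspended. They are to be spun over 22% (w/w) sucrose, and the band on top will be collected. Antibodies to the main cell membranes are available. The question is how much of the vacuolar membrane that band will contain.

A vesicle's sedimentation velocity is proportional to its density minus that of the medium. It therefore stops on a layer only if that layer is denser than itself. The yield above 22% sucrose is thus the share of tonoplast lighter than about 1.09 g/mL.

That share depends on the plant. Tonoplast from Salicornia bigelovii shoots bands near 1.11–1.13 g/mL, or 26–31% sucrose, so most would sink through. Since this is an estimate for one species, your plant's value must be measured.

In a continuous gradient, each vesicle stops where the density difference reaches zero. Spin microsomes on 20–45% sucrose at 100,000 × g for about 14 hours at 4°C, and collect twelve fractions. Read each fraction's weight percent sucrose, w, by refractometry. Its density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL. Locate tonoplast by blotting for V-ATPase, and check overlap with P-type H⁺-ATPase and PsbA.

The preparative design follows directly. Tonoplast passes through a layer just lighter than its peak and stops on one just denser, so collect between those two.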